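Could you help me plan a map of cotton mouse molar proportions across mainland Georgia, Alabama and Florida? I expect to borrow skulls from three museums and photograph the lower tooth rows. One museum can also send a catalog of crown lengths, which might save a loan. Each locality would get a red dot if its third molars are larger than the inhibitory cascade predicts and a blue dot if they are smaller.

Plan on two maps, one for crown length and one for length-times-width area. Cotton mouse third molars run roughly a tenth over prediction in length and somewhat less than a tenth under it in area, and this reversal appears at several localities. The same mice could therefore earn either color. We do not know which measure better reflects development, so neither map should be titled "size."

1. Choose one complete, measurable molar row per animal. Both maps must use exactly these animals, or differences in sampling will be mixed with differences between measures.
2. Photograph each row in a consistent orientation with a scale. Take the maximum length and width of all three crowns, and multiply to obtain their areas.
3. Calling the teeth M1, M2 and M3 from front to back, calculate D = (M3 − 2 × M2 + M1)/M1 for every mouse, first with lengths and then with areas. This is observed M3/M1 minus its prediction, so a positive value corresponds to red.
4. Average each version by locality. I suggest checking each mean with a 95% bootstrap interval, resampling whole animals within that locality.
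5. On each map, use red for intervals wholly above zero, blue for those wholly below, and gray, labeled "no clear departure," for those that cross it.
6. In the text, give a locality a single direction only if both dots are red or both are blue, and say that it holds for length and area. For all other localities, state the two outcomes separately.

The catalog can tell you only whether teeth are longer or shorter than predicted. Mixing its lengths with areas from the other museums could draw an apparent geographic boundary that merely follows the source of your data. Request that third loan, measure its widths along with its lengths, and print the two maps side by side.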